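An enzyme that merely yellows a leaf looks like a feeble destroyer of cell walls. It may really be a powerful pectate lyase in the wrong buffer, since these enzymes differ widely in the acidity they prefer.

Likewise, DNA lesions carrying a peptide appear resistant to the repair enzyme APE1 in standard buffer. For unknown reasons, less magnesium and slightly lower pH allow slow cutting. Both tests underrate whatever works best far from the standard condition.

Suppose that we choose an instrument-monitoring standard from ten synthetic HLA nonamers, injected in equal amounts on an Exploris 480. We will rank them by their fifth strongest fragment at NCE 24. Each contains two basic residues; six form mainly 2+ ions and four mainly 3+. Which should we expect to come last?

This ranking also holds one condition fixed across unlike entrants, so it will partly reflect their distance from their optima.

| Part | Leaves | DNA repair | This assay |
|---|---|---|---|
| Fixed condition | pH | Buffer | NCE 24 |
| Underrated entrant | Acid-loving enzyme | Peptide-bearing lesion | 3+ ion |
| False verdict | Inactive | Resistant | Poor standard |

Expect the 3+ ions to tend to rank lower than they deserve, although the exact order can't be predicted.

**What to know:** If charge exceeds the number of Arg, Lys and His residues, the HCD optimum can lie in the mid-teens, while the 2+ form may prefer the mid-twenties. Scoring the fifth fragment doesn't prevent this, as several specific fragments can be abundant at low energy.

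**What to do:** Infuse each candidate and scan NCE 4 to 42 in steps of 2. Exclude precursor-derived ions and fragments under three residues, then compare candidates where each one's fifth fragment peaks.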